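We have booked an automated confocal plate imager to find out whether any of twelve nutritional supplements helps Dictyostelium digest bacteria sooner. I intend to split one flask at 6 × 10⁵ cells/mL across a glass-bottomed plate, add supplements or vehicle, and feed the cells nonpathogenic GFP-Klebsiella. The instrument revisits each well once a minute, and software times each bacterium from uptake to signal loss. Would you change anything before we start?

Yes, let the flask grow denser. Your vehicle wells will probably finish in three to five frames, leaving supplements almost nothing to shorten. Harvesting at 2–5 × 10⁶/mL can slow digestion severalfold while sparing uptake. Support for this is narrow, so first try untreated cells across that range on your imager. Keep the lowest density giving a 15–20 minute median with normal crawling and feeding. Fill every well from one such flask, and compare supplements with vehicle across independent cultures. Any hits will apply to densely grown cells.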